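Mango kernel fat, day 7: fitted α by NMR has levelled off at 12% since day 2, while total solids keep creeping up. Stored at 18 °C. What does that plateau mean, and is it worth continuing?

The plateau is most likely a floor in your fit, because α in mango kernel fat should have transformed well within a week at 18 °C. With one function per form, α can absorb whatever the β/β′ function misses. The rising solids are plausible, as this fat crystallises slowly.

It is worth continuing, with these checks:

1. Record 100 µs of free induction decay plus a CPMG echo train. Fit non-negative amplitudes over fixed ranges: Gaussians, exp[−½(t/T)²], at 11 to 13 µs for α, damped sincs (0.145 to 0.190 rad/µs, damping about 0.063 µs⁻¹) plus exponentials (17 to 45 µs) for β/β′, and exponentials for semisolid (50 µs to 2 ms) and liquid (2 ms to 1.2 s). These are cocoa butter settings, so check them on well-aged mango fat. A few percent of false α can remain.
2. Refit days 2 to 7 without α. Equally good residuals mean no evidence for it, but worse ones don't prove it. A similar 12% in aged fat would point to a floor.
3. Warm a spare tube to about 25 °C for 15 minutes, return it to 18 °C and measure promptly. Real α should melt or transform, so an unchanged fraction suggests an artefact or another form.
4. If the assignment matters, get diffraction at 18 °C without remelting. Look for α near 4.15 Å and β near 4.6 Å, although a little α can hide under β′ peaks.

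Measure every two or three days, then weekly, until three successive solids readings agree within your repeatability. Check a standard each time to exclude drift, and keep the storage temperature steady, since cycling speeds recrystallisation. For now, report the 12% as unassigned, and don't subtract it from earlier points, because the floor may vary with crystal form.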